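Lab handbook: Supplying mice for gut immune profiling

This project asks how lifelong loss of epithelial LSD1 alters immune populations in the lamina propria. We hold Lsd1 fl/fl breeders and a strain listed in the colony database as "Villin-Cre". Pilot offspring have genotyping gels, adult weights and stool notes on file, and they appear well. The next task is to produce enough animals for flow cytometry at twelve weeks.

The usual routine is to expand the resident Cre strain once PCR shows deletion, but that band appears even when many crypts retain the gene. Their normal epithelium probably compensates for mutant neighbors, so an immune effect could be missed. Steps 1, 3 and 4 matter most.

1. **Trace the allele, and use JAX 021504 (Villin-Cre 1000).** The constitutive Robine line, Tg(Vil1-cre)20Syr, can leave a tenth to two-fifths of the lining LSD1-positive in an outwardly healthy mouse. With full deletion, expect slow weight gain and diarrhea.
2. **Mate the driver to fl/fl mice, then mate Cre-positive fl/+ offspring to fl/fl.** This gives one quarter knockouts and one quarter Cre-negative fl/fl littermate controls.
3. **Stain several knockouts for LSD1 before adding breeders.** Use Swiss rolls of duodenum, jejunum, ileum and colon, because small samples can miss patches. Stroma keeps the protein and confirms that the antibody worked.
4. **Divide LSD1-positive crypts by crypts scored for each segment of each mouse.** Expand only if every value is near zero, since no safe level is known. Recurring patches call for another driver.
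5. **Begin weighing by day 14, and record stool consistency.** The growth deficit emerges as pups move to solid food, so adult weights miss its onset.
6. **Repeat the crypt count at harvest.** Reserve tissue before digesting the gut for cytometry. Add a lysozyme stain, because complete knockouts lack Paneth cells and positive crypts suggest escape.
7. **Cross-check in adults with separately validated Villin-CreERT2.** Gavage both genotypes with 2 mg of tamoxifen daily for five days, then allow at least four weeks for existing Paneth cells to disappear. Expect milder illness, so this cannot replace lifelong deletion.

This advice rests on one gene, other labs' findings vary, and strain differences may contribute. Compare staining with phenotype yourself for every new driver and allele pairing.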